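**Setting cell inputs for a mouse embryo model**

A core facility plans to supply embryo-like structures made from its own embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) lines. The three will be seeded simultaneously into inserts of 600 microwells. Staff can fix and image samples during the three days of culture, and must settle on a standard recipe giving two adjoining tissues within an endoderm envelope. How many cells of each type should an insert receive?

Load each insert with 2,500–3,000 XEN, 3,000–3,500 ES and about 8,400 TS cells. A microwell then averages four to five XEN, five to six ES and fourteen TS cells.

Resist adding extra XEN to guarantee the envelope. An oversupply can surround the ES cluster entirely, so that TS cannot join it. This is possible at roughly ten XEN cells per structure, although no exact threshold is established. XEN adheres to ES more strongly on average than TS does, and probably outcompetes it for that surface. The softness of XEN cells could contribute or be responsible instead.

**Is the lower dose sure to work?** No. It usually covers both tissues, but it comes from one set of mouse lines, may not be optimal, and concerns an effect on which laboratories disagree. Even with little XEN, only about a seventh of wild-type structures form properly, chiefly because ES or TS makes more than one compartment. Verify the recipe locally as follows.

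1. Prepare inserts with 3,000 and 6,000 XEN cells, matched for ES and TS, in three independent runs.
2. Fix parallel inserts on days 1 and 3. Stain for Oct4 (ES), Tfap2c (TS) and Gata4 (XEN).
3. For each dose and day, classify about 100 structures by TS exclusion, envelope completeness and overall form. By day 3, require one ES and one TS compartment in contact within a shared XEN monolayer. An envelope around ES alone is a failure.
4. Continue cultures whose day 1 XEN is confined to ES, provided TS also touches ES. Coverage of TS normally follows.
5. Leave XEN unchanged for multiple compartments that touch under a normal envelope. Overexpression of E-cadherin in ES and P-cadherin in TS, with unmodified XEN, gives almost three times the yield.

This test measures the effect of dose without identifying its cause, and needs repeating when cell size or ES input changes. Where 6,000 regularly increases exclusion, use 3,000, exploring intermediate inputs if day 3 envelopes are incomplete. In other cases, standardise on 3,000 unless 6,000 reproducibly gives more correct structures.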